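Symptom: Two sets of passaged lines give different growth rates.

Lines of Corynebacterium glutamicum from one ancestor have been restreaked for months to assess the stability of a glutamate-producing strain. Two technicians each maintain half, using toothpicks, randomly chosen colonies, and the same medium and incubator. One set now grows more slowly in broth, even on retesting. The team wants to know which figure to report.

Likely cause: Ask where each technician touches the colony. Habitual center picking can yield slower, more stress-tolerant lines, whereas habitual edge picking favors faster ones. Both figures may be biased despite random colony choice.

Check: Compare heat survival in both sets and the ancestor, since this effect is poorly characterized outside E. coli.

Remedy: Restart from frozen ancestor. At every passage, collect all of the chosen colony into 1 mL of sterile phosphate-buffered saline, vortex away the clumps, and plate from the mixture. Report the old sets separately, stating the region sampled.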